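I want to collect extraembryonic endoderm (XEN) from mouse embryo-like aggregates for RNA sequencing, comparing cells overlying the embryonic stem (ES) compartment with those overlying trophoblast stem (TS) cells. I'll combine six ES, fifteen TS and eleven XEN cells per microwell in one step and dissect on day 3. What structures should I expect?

Best answer: Notice that two populations need one limited partner. Supply more of one and the other tends to lose its place. In peptide searches, admitting extra doubtful sequences lets wrong ones claim spectra that belonged to correct ones.

Your contested partner is the ES cluster. You may get coated ES balls with bare TS outside, leaving little TS-covering XEN to collect.

XEN sticks to ES better than TS does, and number alone can change the layout: five cells leave a gap for TS, while around ten can close it. Not every lab sees this, so pilot five, eight and eleven with ES and TS constant. Stain all three lineages on days 1 and 3, and sequence from a dose giving touching compartments under one coat.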